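A protein chemist naturally assumes that trypsin cuts nearly everywhere it should, and searches only for peptides with at most two uncut sites. But brief, hot digests can consist largely of longer pieces. These are never scored, so they vanish from the results.

A water microbiologist likewise expects Legionella pneumophila to need cysteine and to clump antibody-coated beads. For unknown reasons, some isolates do neither, and go uncounted. In both fields, a description of the typical case has become an entry requirement.

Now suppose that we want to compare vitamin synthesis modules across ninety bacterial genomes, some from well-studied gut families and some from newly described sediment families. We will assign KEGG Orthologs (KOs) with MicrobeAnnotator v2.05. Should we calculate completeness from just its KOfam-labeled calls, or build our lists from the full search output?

Our entry requirement is each profile's bit score threshold, and atypical members are again the likeliest to fail. Sediment enzymes correspond to the long peptides and odd isolates, so their owners could falsely appear dependent on others for vitamins.

The analogy misses one thing. Some profiles have no threshold, and this program accepts any hit to them, even with an e-value above 1. That inflates completeness, so loosening alone won't do.

Take the full output. Remove thresholdless KOs, whatever their label, and keep other hits that meet their thresholds. For each unannotated protein, gather hits with e-values at most 1e-5 and scores of at least half the threshold. Assign a KO only if they all name the same one, and then calculate completeness.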